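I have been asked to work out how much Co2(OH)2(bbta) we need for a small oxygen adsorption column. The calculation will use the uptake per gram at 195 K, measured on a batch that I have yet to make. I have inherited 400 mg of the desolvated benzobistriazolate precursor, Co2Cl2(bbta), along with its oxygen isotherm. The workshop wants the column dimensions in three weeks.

The natural first move is to follow the published KOH exchange, confirm that the chloride has gone, and run an isotherm. But that route can yield significant Co(OH)2 along with the framework, probably because concentrated hydroxide pulls cobalt off the linker. Excluding air would not stop that, and the framework reflections could still be there. If a fifth of my powder were nonporous, I would underestimate the framework's capacity by about a fifth and specify a quarter more sorbent than a pure bed needs.

I therefore want a weak base in large excess. Aqueous ammonia at 1 M holds only about 4 mM hydroxide and makes more as the exchange consumes it.

1. I will record the precursor's powder pattern.
2. I will soak the 400 mg in 400 mL of 1 M aqueous ammonia for 24 hours at room temperature.
3. I will filter and repeat with fresh solution twice, so that the released chloride is carried away.
4. I will leave the solid in water for three days, changing it daily and continuing if it remains basic.
5. I will filter and rinse with methanol, expecting a yellow-orange powder.
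6. I will activate it under vacuum at 160 °C for 12 hours and keep it under nitrogen.

The case against KOH is thin, and laboratories have had mixed outcomes, so the batch must be checked before anyone uses its isotherm. Appreciable residual chlorine means another soak. For purity, I will look for Co(OH)2 near 19°, 32.5° and 38° 2θ with Cu Kα radiation. Fluorescence can bury those peaks and amorphous material will not show, so I also need elemental analysis against the calculated 23.25% C, 1.30% H and 27.11% N.

Then I can measure the uptake at the column's oxygen partial pressure and divide the required oxygen load by it to get the minimum bed mass.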